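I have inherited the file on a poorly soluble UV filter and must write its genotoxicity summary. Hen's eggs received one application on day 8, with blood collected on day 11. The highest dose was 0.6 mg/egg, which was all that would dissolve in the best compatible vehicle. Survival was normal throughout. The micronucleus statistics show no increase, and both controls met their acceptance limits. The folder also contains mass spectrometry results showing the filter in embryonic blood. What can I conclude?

That small top dose makes me pause. Had embryo deaths forced it below 1 mg/egg, I would suspect a hidden effect and retest on day 9, when more may be tolerated. Here, though, solubility set the limit, and hardier embryos would not let me dissolve any more.

With neither toxicity nor micronuclei, what I need is analytical proof of exposure. The polychromatic to normochromatic erythrocyte ratio would be too insensitive, but the blood measurements supply it. I will report a valid negative up to the solubility limit and attach those measurements.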